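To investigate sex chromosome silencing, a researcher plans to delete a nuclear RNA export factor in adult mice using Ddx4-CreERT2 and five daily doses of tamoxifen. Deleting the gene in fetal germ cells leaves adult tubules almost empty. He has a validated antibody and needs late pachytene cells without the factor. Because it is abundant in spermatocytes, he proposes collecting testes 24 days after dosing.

**1. What might he find on day 24?**

He may find mainly escapers. Even nondividing spermatocytes can lose abundant proteins within days, then die without replacement.

**2. What should he measure first?**

At 0, 2, 4, 6 and 8 days after dosing, he should count late pachytene cells per tubule and stain for the factor. Usable yield equals that count multiplied by the negative fraction.

**3. Which day should he choose?**

He should take the earliest with mostly negative cells and counts near those of tamoxifen-treated controls. Awaiting complete depletion risks losing the population.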